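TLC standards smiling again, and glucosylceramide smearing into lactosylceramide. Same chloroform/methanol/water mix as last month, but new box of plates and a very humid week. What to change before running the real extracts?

Humidity is the best bet, since damp silica loses resolution, while smiling usually means a poorly saturated tank. Fix both before changing the solvent ratio.

1. Activate the plates at 110 °C for 30 to 60 minutes, cool them in a desiccator, and spot promptly.
2. Make fresh solvent, because an old mix drifts as it evaporates. Chloroform/methanol/water at 65:25:4 is a good default for this pair.
3. Line the tank with filter paper, seal it, and equilibrate for at least 30 to 60 minutes away from drafts.
4. Apply 1 to 2 µg of each standard as a narrow band, at least 1.5 cm from the edges and above the solvent level. Dry the origin thoroughly, ideally finishing under vacuum.

Test with each standard alone and the two mixed, running an activated old plate alongside a new one if any remain. If only the new plate smears, check that the box is the same silica and binder type, then prerun a plate in chloroform/methanol 1:1, dry it, and reactivate it. If both smear, halve the load and try fresh standards. A front that still curves points to a leaking lid or uneven temperature.

Hold the extracts until the mixed lane gives two clean bands, and switch to HPTLC silica 60 if separation stays marginal.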